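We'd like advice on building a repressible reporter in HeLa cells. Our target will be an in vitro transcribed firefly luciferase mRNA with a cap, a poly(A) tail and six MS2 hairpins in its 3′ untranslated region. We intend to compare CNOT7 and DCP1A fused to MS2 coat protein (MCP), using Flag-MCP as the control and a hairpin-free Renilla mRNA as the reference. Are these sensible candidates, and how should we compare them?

Go ahead and tether CNOT7 and DCP1A side by side against Flag-MCP. Your target has a tail and a cap, so deadenylation and decapping factors are natural choices. Picking by usual substrate misleads people with circular targets, where they discard these two proteins even though both can repress strongly. Your linear mRNA raises no such issue, and the usual reasoning has given you a good list.

1. Make the three fusions as capped, tailed mRNAs.
2. Seed 20,000 cells per well in a 96-well plate, allowing replicate wells for each fusion.
3. The next day, co-transfect effector, target and reference. A total of 100 ng at 6:1:1 is a reasonable starting mix, and it should be the same in every well.
4. Read both luciferases at your normal time for mRNA transfections, while the control signal is still strong.
5. Divide each firefly/Renilla ratio by the mean ratio with Flag-MCP to obtain the remaining output.

Build your reporter around the fusion that reproducibly leaves the least output.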